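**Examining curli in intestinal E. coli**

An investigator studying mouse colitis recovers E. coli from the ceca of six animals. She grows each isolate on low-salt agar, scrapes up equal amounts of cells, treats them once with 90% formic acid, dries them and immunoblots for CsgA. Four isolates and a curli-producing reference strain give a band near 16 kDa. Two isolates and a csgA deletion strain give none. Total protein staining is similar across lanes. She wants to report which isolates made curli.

The meaning of a missing CsgA band depends on what was put into the tube. When intestinal tissue is extracted directly, curli can withstand one formic acid treatment and remain at the top of the gel. Such specimens call for three successive rounds of acid, freezing and lyophilization, with the wells included in the transfer.

These bacteria came from the cecum, but the material analyzed was scraped from agar and contains no tissue. One treatment is usually sufficient for cultured cells, and the reference strain is a suitable control because it is the same kind of sample. There is no reason to spend two more days on acid treatment.

The blot should therefore be read in the ordinary way. The deletion strain supports the identity of the band, and the protein stain argues against underloading. The investigator reports that four isolates produced CsgA, consistent with curli production, and that two had none detectable. Her conclusion applies to the medium and temperature used. It does not establish what any isolate produced inside the mouse.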